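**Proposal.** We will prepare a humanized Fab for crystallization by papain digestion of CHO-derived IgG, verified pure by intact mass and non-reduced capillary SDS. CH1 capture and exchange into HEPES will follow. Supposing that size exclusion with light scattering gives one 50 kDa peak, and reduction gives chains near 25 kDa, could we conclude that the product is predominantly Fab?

**Review.** Identity is being inferred from size, which misleads when a relative of equal size can enter the sample. With directly expressed Fab, one can: some humanized Fd (VH-CH1) chains escape the chaperone BiP and are secreted as disulfide-linked homodimers despite co-expressed light chain. They imitate Fab in capture, mass by light scattering, gels and melting, so purity is overstated.

That requires heavy chains to have assembled without light chains. Your starting material is verified IgG, in which each heavy chain already has its light partner, and cutting the hinge preserves those pairs. The similarly sized Fc lacks CH1 and passes through the resin. The proposed results would therefore support your conclusion, and you can proceed to crystallization.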